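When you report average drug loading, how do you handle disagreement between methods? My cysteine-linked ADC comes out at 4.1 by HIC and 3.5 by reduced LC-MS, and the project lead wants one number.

I'd report "DAR 4.1 by HIC," provided the peaks are well resolved, and footnote the MS result. Don't average them. HIC is the usual reference for cysteine conjugates, while reduced MS can read low through ionization bias or fragmentation.

A gap of 0.6 deserves three checks:

1. Look for linker fragments in the MS, soften the source, and count hydrolyzed forms as loaded.
2. Check HIC peak assignments and baseline, and correct for payload absorbance at 280 nm, which inflates DAR.
3. Run both methods on the same fresh aliquot, since stored samples can lose drug.

If the gap persists, use native SEC-MS or reduced reversed-phase HPLC with UV detection as the tiebreaker, and prefer these if HIC resolves poorly. Keep the same method across batches.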